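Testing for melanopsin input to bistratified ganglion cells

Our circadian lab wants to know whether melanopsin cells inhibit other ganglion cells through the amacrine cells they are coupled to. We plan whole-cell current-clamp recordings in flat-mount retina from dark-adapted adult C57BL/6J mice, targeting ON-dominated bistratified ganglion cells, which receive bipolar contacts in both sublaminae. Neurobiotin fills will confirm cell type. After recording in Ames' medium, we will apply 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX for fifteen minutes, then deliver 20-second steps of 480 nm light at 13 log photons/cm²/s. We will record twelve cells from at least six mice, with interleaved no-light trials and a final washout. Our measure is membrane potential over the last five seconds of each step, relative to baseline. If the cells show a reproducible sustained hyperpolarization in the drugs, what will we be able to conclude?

Your 480 nm step will drive rods and cones as well as melanopsin, so attributing the response depends on what the drugs leave working. L-AP4 at 100 µM should effectively suppress the mGluR6 light response of ON bipolar cells. The OFF pathway is less secure, because it relies on DNQX competing with glutamate at AMPA and kainate receptors, and cones release glutamate continuously in darkness. Results differ between labs on whether OFF responses actually survive this cocktail.

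That matters because your cells receive bipolar contacts in the OFF sublamina too. Their ON-dominated response may conceal a smaller OFF input. Light hyperpolarizes OFF bipolar cells and reduces their glutamate release, so any remaining transmission could hyperpolarize your cell by withdrawing excitation. It would have to pass two antagonized synapses, and I would expect it to be small, but a small current can move the voltage by millivolts once the drugs have raised input resistance. Losing the ON response would not show that this route was closed.

Other explanations are less troubling. Interleaved dark trials address drift, and washout helps exclude rundown. Some melanopsin cells are themselves bistratified, but their intrinsic response should be depolarizing, and your fills will help identify them. Measuring the last five seconds does not exclude cones, however, since they can signal throughout a 20-second step. A slow onset and persistence after light offset would favor melanopsin without proving it.

As designed, you could conclude that these cells have a sustained, light-evoked hyperpolarization that resists this cocktail. Your proposed circuit is plausible, but I am confident that this measurement alone establishes neither a melanopsin origin nor synaptic inhibition.

I would run it with two additions. Repeat the protocol in melanopsin knockout mice, where your proposed response should disappear and residual rod or cone signals should persist. Also measure the response at several holding potentials in voltage clamp, since GABA or glycine channel opening should increase conductance with a reversal near the chloride potential, whereas withdrawn excitation should decrease conductance with a reversal near zero. If both go your way, you can claim melanopsin-dependent inhibition, with coupled amacrine cells as the likely but still untested route.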